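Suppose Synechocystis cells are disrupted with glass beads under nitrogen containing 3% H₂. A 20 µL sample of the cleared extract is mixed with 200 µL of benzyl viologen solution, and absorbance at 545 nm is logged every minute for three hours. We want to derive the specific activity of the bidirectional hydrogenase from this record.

Each H₂ reduces two viologens, so µmol H₂/min/mg equals blank-corrected slope per minute × 0.22 mL ÷ (2 × absorbance per mM × mg protein). However, only working enzyme contributes to that slope, and crude extract can lose activity even under anoxic handling. Arithmetic cannot restore the missing contribution.

Small inhibitors are a likely cause, so first desalt anaerobically. Thiols probably assist reactivation, so next add fresh reduced glutathione to 2.5 mM. The steepest slope may roughly double, with activity lasting hours. These explanations remain unproven, so verify the benefit against untreated and desalted-only extract.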